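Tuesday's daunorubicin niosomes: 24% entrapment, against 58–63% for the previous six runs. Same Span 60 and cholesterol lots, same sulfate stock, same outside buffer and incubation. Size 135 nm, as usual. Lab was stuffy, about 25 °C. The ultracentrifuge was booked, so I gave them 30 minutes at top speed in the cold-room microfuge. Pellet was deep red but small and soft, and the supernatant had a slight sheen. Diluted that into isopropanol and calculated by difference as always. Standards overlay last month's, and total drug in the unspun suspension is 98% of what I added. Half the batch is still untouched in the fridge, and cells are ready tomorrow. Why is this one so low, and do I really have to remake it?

You probably don't need to remake it. The likeliest explanation is that the microfuge left loaded vesicles in the supernatant. It reaches only about 20,000 g, too little to pellet 135 nm vesicles fully in 30 minutes, and both the sheen and the small, soft pellet fit that. Isopropanol then dissolved those vesicles, so their daunorubicin was counted as free. Your standards and 98% recovery argue against an assay fault or drug loss, and a 25 °C room should not matter.

To confirm it today, take an aliquot of the untouched half and run your usual ultracentrifuge spin and assay. If you kept Tuesday's supernatant, spin that alongside it, as a second red pellet would show directly what was missed. A result near 60% means the batch is normal.

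If the ultracentrifuge is still booked, use a Sephadex G-50 or PD-10 column equilibrated in your outside buffer. The vesicles come through first as a cloudy red fraction, while free drug lags behind. Dissolve a sample in isopropanol and compare the drug in that fraction with the total applied. A 100 kDa spin filter also works for the measurement, provided you run free drug alongside to correct for binding.

For tomorrow, purify the untouched half by ultracentrifuge or column, sterile filter as usual, and dose from the drug concentration measured afterwards. Don't calculate doses from the 24%, or assume 60%. Tuesday's supernatant may also be worth recovering if you are short and it was kept cold and dark.

Only if a proper separation still gives a low value would I suspect a weak gradient from incomplete removal of outside sulfate. Even then, the purified vesicles may serve for a pilot with matched blanks, but I would remake them for a replicate, since each dose would carry more surfactant than in your earlier runs.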